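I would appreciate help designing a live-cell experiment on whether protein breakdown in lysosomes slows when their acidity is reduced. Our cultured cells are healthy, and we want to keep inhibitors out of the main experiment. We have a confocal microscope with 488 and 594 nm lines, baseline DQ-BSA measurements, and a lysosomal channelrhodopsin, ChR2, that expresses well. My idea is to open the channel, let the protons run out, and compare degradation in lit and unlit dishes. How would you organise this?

Use lysosomal NpHR3.0, a light-driven chloride pump, for this job. With V-ATPase active, ChR2 acidifies lysosomes, and it alkalinises them only when that pump is blocked. One unproven explanation is that escaping cations relieve the voltage opposing V-ATPase, so additional pumping exceeds the leak. Your design could therefore test the opposite of what you intend.

1. Coexpress mCherry-tagged lysosomal NpHR3.0 and lysosomal pHluorin. Prepare control cells with only the tag and reporter.
2. Record a baseline with dim 488 nm light, then stimulate at 594 nm. As pH rises, pHluorin should brighten progressively over one to three minutes.
3. Subtract background and divide each reading by its prestimulation value to obtain F/F0. Choose the lowest laser power that gives a clear rise while identically lit controls remain flat.
4. Settle the direction before measuring degradation. If it is unexpected, repeat in a separate dish with bafilomycin A1. A reversal implicates V-ATPase.
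5. Run DQ-BSA in lit and unlit cultures. Expect less degradation with NpHR3.0, whereas ChR2 tends to increase it. For long exposures, start with 80 ms yellow pulses at 5 Hz and about 2 mW/cm² for up to six hours, and monitor cell health. Do not substitute a single cathepsin assay, because B and L respond in opposite directions.
6. Add a plasma-membrane opsin and a nonconducting opsin to test whether the effect needs lysosomal location and ion flow. These controls cannot distinguish pH from accompanying changes in voltage or other ions.

The pH directions come from limited work in HEK293T cells, which is why you must confirm them in yours. The duration of the shift is also unknown, so check the reporter again late in a long exposure. Report relative fluorescence unless you have calibrated it in pH units.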